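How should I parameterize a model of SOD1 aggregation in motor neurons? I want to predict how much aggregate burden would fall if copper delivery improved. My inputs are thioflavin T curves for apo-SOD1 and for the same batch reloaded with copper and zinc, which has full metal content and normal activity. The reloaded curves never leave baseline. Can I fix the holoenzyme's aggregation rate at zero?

Your holoenzyme got its copper in a tube. That can irreversibly oxidize free cysteines despite full metal content and activity, and such protein can resist aggregation where cell-metalated SOD1 does not, although causation is unproven. Zero could therefore inflate your predicted benefit.

Compare its free thiols with never-stripped protein by maleimide-PEG gel shift, and test both under conditions where the never-stripped protein aggregates. Use your curves only if thiols survive and removing the metals again restores aggregation. Otherwise, fit never-stripped and apo-protein data, using measured metal occupancies.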